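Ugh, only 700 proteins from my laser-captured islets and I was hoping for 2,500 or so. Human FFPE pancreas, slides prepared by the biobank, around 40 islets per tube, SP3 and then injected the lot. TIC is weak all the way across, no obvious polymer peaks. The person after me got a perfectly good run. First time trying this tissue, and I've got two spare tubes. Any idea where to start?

I'd start with how little material probably reached the column. Forty islet profiles at 100 to 150 µm across total only 0.3 to 0.7 mm², or a few hundred nanograms of protein from a 10 µm section. That can give 2,500 proteins on a sensitive setup, but standard SP3 can lose much of it. The good run after yours makes the instrument unlikely, so save both spares for now.

First, ask the biobank about section thickness, slide type and staining. Routine 4 µm sections give you less than half that material. If they're H&E stained, adding DTT and iodoacetamide to the lysate can cost most of your peptide yield, probably because of eosin, so reduce and alkylate on the beads after the SP3 protein washes. Check the gain by trying both orders on acinar tissue. For future cuts, request 10 µm on membrane slides, unstained or with haematoxylin alone, with an adjacent stained section as a guide. Also inspect the spare caps under a microscope, because static can send islets astray, and pieces left in the cap never meet the lysis buffer.

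The other main suspect is incomplete extraction. Spin the tissue down into 10 to 20 µL of SDS and Tris buffer at pH 8 to 8.5, heat at 95 °C for 60 to 90 minutes under a heated lid, and sonicate. Keep SP3 in that tube and digest in about 10 µL with 20 to 50 ng of trypsin/Lys-C. Adding 0.015% DDM limits losses to plastic.

To tell these apart, take 200 ng of a known lysate through your SP3, alongside an islet-matched area of acinar tissue from the same slides, and compare both with 200 ng of HeLa digest injected directly. Poor lysate recovery implicates SP3, whereas good lysate and poor tissue point to the slides, stain, capture or extraction. Use your original vial type and volume, since injecting the lot can draw air.

If SP3 itself is the problem and the spares are eosin-free and not already in SDS, skip cleanup by heating in 0.1% DDM with TEAB and digesting in the same tube. Try one spare once the practice tissue works, and if it's still weak, collect 100 to 150 islets per tube.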